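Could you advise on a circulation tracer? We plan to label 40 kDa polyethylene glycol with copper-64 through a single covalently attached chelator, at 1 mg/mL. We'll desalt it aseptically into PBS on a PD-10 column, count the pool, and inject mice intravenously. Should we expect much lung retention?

A buffer exchange just before injection raises the question of whether size survives the exchange. Particles assembled by charge can clump during cleanup, probably because salt weakens their repulsion while they contact the resin. With siRNA/polycation complexes this can yield micron-scale aggregates capable of lodging in lung, so those are filtered at 0.22 µm and dosed from the filtrate.

Your polymer, however, is a dissolved, essentially neutral chain. Hydration keeps it in solution, and it is freely soluble in PBS at this concentration. This is textbook desalting. Expect an early lung signal that mainly reflects the blood within the organ and falls along with it. Pool the polymer peak, measure its activity, and dose from it as planned.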